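Density banding is meant to deliver a clean stock of one bacteriophage, with electron microscopy confirming it. However, two phages of similar density and shape look like one by both methods. Sequencing exposes the pair, though why they can persist together through plaque picking is unknown. The general point is that a sample can be uniform in the property measured and still be mixed.

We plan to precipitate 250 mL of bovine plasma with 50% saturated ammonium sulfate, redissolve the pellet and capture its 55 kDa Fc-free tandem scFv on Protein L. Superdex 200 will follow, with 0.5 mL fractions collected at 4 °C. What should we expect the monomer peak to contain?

Match the parts, which share a logic rather than a mechanism:

- The wanted phage corresponds to the scFv monomer.
- The density band corresponds to the size-exclusion peak.
- The hidden phage corresponds to bovine kappa chains near 50 kDa.
- Sequencing corresponds to a test of protein identity.

Expect product, possibly with kappa chains, even if the peak is perfectly symmetrical. Counting it all as scFv would exaggerate both yield and purity.

What to learn: although listed as not binding bovine immunoglobulin, Protein L can deliver kappa chains, IgG and albumin–product complexes from plasma. The albumin complexes mostly elute ahead of monomer.

What to do: insert Protein G before Superdex and retain the unbound material. Lacking an Fc lets the product pass while roughly nine-tenths of the IgG is removed. Confirm removal by ELISA. Don't assume that the kappa chains have gone too. Run about 500 ng of each fraction on a nonreducing 8% gel, silver-stain it, and pool the monomer fractions with the faintest 50 kDa band.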